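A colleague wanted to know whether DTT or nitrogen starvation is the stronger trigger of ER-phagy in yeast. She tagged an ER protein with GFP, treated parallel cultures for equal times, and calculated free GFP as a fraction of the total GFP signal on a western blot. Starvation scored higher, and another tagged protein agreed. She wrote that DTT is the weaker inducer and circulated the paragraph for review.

Free GFP appears only when reporter is both delivered to the vacuole and digested there. DTT can inhibit digestion, so both her reporters may understate its effect, possibly enough to invert the order. Her ranking remains unresolved until she uses a readout independent of proteolysis. In fission yeast, she should compare autophagosomes containing membrane cargo per cell, using electron microscopy of a fusion-defective mutant such as fsc1Δ. In budding yeast, she should image the fraction of reporter inside the vacuole, because DTT sends ER there without autophagosomes.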